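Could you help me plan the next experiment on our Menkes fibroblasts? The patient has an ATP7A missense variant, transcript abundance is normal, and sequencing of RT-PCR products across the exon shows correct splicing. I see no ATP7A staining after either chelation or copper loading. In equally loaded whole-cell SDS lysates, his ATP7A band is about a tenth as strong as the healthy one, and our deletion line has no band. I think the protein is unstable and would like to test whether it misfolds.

Your reading is reasonable, and I would go straight to a temperature comparison. Blank staining can mislead when it is the only evidence of loss, because endogenous ATP7A that has dispersed from the trans-Golgi network is hard to see even in normal amounts. Your whole-cell blot measures the protein wherever it sits, and it shows a real shortage. With transcript level and splicing both normal, instability is the leading explanation.

1. Seed matched flasks of patient and healthy fibroblasts at similar passage and density. Keep the deletion line as your antibody control.

2. Once the cells have attached, move half the flasks to 30 °C and leave the rest at 37 °C. Use the same medium and incubation time for both sets. A few days is a sensible starting point.

3. Prepare whole-cell lysates as before, with protease inhibitors, and measure their protein concentrations.

4. Load equal amounts from both temperatures on the same blot. Include a dilution series of healthy lysate so that you can check that the faint patient band lies within the linear range.

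5. Normalise each ATP7A band to total protein in its lane. Compare the patient's level between temperatures and against healthy cells at each temperature, then repeat with independent cultures.

6. Take an increase in the variant at 30 °C as support for a folding defect, particularly if the healthy protein changes little. No increase would leave the question open, since cooling does not rescue every unstable protein.

7. If you also want to know whether the variant can pump copper, express its cDNA in yeast lacking Ccc2, alongside wild-type and empty-vector controls. Confirm expression and score growth under iron limitation.

For now, describe the line as having reduced ATP7A protein despite normal RNA, consistent with instability. Neither recovery in the cold nor rescue in yeast would establish the patient's prognosis or response to copper treatment.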